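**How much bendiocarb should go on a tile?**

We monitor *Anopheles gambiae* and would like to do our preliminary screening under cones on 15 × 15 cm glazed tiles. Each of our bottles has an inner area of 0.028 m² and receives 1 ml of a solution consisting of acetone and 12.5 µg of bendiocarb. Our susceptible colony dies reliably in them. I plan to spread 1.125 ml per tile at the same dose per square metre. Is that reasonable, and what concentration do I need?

**Best answer**

Yes, that is reasonable, and you need about 8.9 µg/ml.

Matching by area goes badly wrong with insecticides that require the adjuvant MERO, such as neonicotinoids and flupyradifurone. Those can be roughly 10–200 times less potent on tiles, so both adjuvant and dose have to be recalibrated. Your solution contains only bendiocarb and acetone, which performs similarly on the two surfaces. You can go ahead as planned.

1. Convert the bottle amount to a surface dose. Dividing 0.0125 mg by 0.028 m² gives 0.446 mg/m².

2. Work out the coating concentration, which is surface dose × tile area ÷ volume. For you, that is 0.446 × 0.0225 ÷ 1.125, or about 0.0089 mg/ml. Each tile will carry about 10 µg.

3. Prepare the solution in acetone. You can take 7.14 ml of your 12.5 µg/ml bottle solution and make it up to 10 ml. Spread 1.125 ml evenly on each level tile, and coat control tiles with acetone alone to reveal deaths from handling.

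4. Fix your drying, exposure and scoring times, and write them down. Keep these and the coating volume the same between runs so that results remain comparable.

5. Expose your susceptible colony on a few independently coated batches and confirm that mortality is near 100%. Agreement between surfaces is approximate and the evidence is limited, so this ordinary check shows whether it holds in your hands.

6. Test the field mosquitoes with susceptible controls and standard bottles alongside. If the reference insects survive, examine the stock, coating and handling before interpreting anything. If they die while field insects survive, follow that up as possible resistance.

Treat the tile dose as provisional, since there are no validated discriminating doses for tiles. It suits your preliminary screening, while any formal resistance report should rest on the standard assay.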